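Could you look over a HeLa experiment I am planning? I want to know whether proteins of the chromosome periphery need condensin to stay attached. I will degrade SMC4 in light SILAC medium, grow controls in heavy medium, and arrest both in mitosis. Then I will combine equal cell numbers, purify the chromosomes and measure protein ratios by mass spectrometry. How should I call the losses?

Before calling any, look at the core histone ratios with all normalization switched off. In chicken DT40 cells depleted of SMC2, combining cells before purification makes chromosomes seem to lose nearly half their histones, although histone content per DNA is preserved. Rescaling to H4 does not by itself make those ratios interpretable. Whether HeLa cells behave this way is not established, so let your own sample tell you.

If the histones balance, keep your design. If they move as a group, repeat the comparison:

1. Use a depletion time that leaves at least 80% of cells mitotic, to avoid contaminating nuclei.
2. Purify heavy and light chromosomes separately under identical conditions.
3. Measure DNA with PicoGreen, combine equal amounts, and process them together.
4. Confirm that the histones now match. If they do not, recheck the DNA assay and consider a real change.
5. Once they match, divide each depleted/control ratio by the H4 ratio.

Separate preparations have separate handling errors, so call a small loss from the periphery only if it recurs in independent pools.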